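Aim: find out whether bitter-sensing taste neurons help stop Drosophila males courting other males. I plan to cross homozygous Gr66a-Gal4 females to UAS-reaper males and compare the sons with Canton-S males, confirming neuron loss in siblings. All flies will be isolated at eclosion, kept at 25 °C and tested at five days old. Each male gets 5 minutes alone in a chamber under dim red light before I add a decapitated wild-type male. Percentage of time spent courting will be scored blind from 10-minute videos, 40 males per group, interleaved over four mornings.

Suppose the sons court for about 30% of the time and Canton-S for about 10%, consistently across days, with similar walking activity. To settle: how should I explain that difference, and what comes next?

My first thought is that losing bitter neurons could release courtship, since they detect inhibitory male pheromones such as 7-tricosene. But I need to ask what else separates these sons from Canton-S.

They carry two insertions, a hybrid background and their mother's X chromosome, which in most Gal4 stocks is mutant for white. They probably also carry two mini-white markers. Altered white expression can affect male-male courtship, and strain background alone could plausibly move a courtship index from 10% to 30%. Dim red light reduces visual differences, but leaves differences in arousal and pheromone sensitivity. Similar walking and confirmed neuron loss cannot separate these explanations.

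So I would report that this genotype courts males more than Canton-S, without yet attributing that to the neurons. Next I would backcross both transgenes into one background and test the ablated males alongside Gal4-only and UAS-only males, arranging the crosses so that all share the same X, and matching mini-white dose where possible. If ablated males exceed both controls, the neurons are implicated, and adult-only silencing with Kir2.1 and temperature-sensitive Gal80 would test their ongoing role. If either control also courts near 30%, background or an insertion is the likelier explanation.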